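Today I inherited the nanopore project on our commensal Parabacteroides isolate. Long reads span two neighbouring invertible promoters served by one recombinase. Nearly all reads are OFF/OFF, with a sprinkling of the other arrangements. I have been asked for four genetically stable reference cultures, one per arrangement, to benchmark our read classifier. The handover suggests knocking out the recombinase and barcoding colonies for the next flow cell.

I would mostly be sequencing OFF/OFF repeatedly, since each knockout keeps its ancestor's arrangement. One clean knockout is enough if I let it flip again for a while. I will supply the recombinase on a replicating plasmid, maintain selection until both switches are well mixed, then withdraw the antibiotic from several cultures. Only colonies confirmed to be plasmid-free, and therefore fixed again, will get barcodes. Plasmid expression can lift the natural preference and make rare arrangements recoverable. That rests on one Bacteroides enzyme, though, so I will count orientations in our own reads before curing.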